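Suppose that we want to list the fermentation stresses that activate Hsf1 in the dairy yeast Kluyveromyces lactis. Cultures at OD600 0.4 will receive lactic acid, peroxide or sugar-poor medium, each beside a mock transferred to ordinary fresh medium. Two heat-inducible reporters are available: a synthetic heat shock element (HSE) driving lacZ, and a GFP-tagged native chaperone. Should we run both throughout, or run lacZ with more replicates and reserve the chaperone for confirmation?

The medium change might seem the obvious confounder, but the mocks undergo it too. Less secure is the assumption that indicators which agree under one condition are interchangeable under all. A regulator with several inputs probably turns on a somewhat different set of genes for each, leaving any single indicator with gaps.

In the second design, a stress must register on both constructs to be counted. The list would inherit the gaps of each and come out too short, however well replicated.

In Saccharomyces cerevisiae, HSE-lacZ can register peroxide and nearly miss glucose starvation, whereas tagged Hsp26 and Btn2 can register starvation and nearly miss peroxide. All three respond strongly to heat. Laboratories do not all find this, and for K. lactis it is only a suspicion, which the first design lets us check.

We therefore run both reporters, beginning with a range of doses and times for each stress in exponential cultures. For every pairing, we tabulate treated signal divided by mock signal, and note which reporters respond reproducibly. One responding reporter is enough to make a stress a candidate. To confirm it, we mutate the HSEs in that same promoter, which should reduce or abolish the induction if Hsf1 is responsible.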